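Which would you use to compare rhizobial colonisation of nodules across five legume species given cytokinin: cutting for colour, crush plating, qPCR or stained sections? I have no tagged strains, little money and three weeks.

I would use stained sections, which cheaply show how much of each nodule is infected. Hand-cut about five nodules from each of five plants per species and treatment, stain median sections briefly in 0.05% toluidine blue, and measure the infected fraction (large cells with dark purple contents) in ImageJ. Score blind, treat plants as replicates, and compare each species with its own untreated control, since anatomy differs. With three weeks, you need plants already nodulated.

- Cutting for colour cannot establish colonisation here. Cytokinin can induce pseudonodules without rhizobia, and in chickpea these can be pink inside, so section a random sample whatever the colour.
- Crush plating is better for confirming live rhizobia, but compares species poorly because bacteroids in hosts such as pea do not regrow.
- qPCR suits large studies of one strain, but needs money and validation, and bacteroid genome copy number varies between hosts.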